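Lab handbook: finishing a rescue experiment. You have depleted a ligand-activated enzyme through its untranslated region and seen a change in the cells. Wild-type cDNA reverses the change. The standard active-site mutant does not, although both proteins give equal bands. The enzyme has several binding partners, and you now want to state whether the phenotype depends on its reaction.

1. Withhold that statement, because a well-expressed mutant can also have altered shape or partner binding.
2. Disable the enzyme through another domain, preferably by changing one residue that directly contacts the activator. A second active-site mutation may repeat the defect, and larger changes risk structural damage.
3. Match expression and measure both activity and rescue, since an intact active site may still work weakly.
4. Give success more weight. One verified inactive variant that rescues argues that catalysis is dispensable. Failure of every variant makes a requirement more plausible without proving it.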